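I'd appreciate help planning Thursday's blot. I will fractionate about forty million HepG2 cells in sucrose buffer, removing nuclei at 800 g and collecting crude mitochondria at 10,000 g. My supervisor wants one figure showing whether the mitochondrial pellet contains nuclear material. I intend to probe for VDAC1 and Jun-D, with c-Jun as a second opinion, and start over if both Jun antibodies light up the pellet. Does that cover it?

Get a histone H3 antibody before Thursday and use it in place of both Jun antibodies. In HepG2 cells, Jun-D and c-Jun each localize to mitochondria in addition to the nucleus. Their agreement would be no second opinion, because a good pellet contains both. H3 reveals chromatin that has escaped your first spin.

Put equal amounts of nuclear, cytosolic and mitochondrial protein side by side on 10% SDS-PAGE, using up to 21 µg of each. After transfer to PVDF, try anti-H3 at 1:5,000 and anti-VDAC1 at 1:1,000 as your initial dilutions. VDAC1 is there to show that the pellet is your mitochondrial fraction.

Obvious H3 in the pellet would call for more work, and I would first try repeating the clearing spin or homogenizing less forcefully, then test again. What you should expect is a strong H3 band confined to the nuclear lane and VDAC1 confined to the mitochondrial lane. With that result, keep the preparation and give your supervisor those two rows as the figure.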